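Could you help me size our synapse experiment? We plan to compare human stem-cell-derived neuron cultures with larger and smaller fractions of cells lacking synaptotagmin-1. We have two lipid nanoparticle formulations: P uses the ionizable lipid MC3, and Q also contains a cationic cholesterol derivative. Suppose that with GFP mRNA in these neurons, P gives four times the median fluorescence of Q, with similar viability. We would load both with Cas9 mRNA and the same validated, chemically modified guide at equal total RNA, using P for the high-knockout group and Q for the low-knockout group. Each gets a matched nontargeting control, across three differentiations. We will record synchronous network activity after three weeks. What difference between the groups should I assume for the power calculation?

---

Your effect size depends on how far apart the knockout fractions will be, so the first question is whether the GFP result predicts that. Similar viability argues against Q simply killing cells, and a shared, validated guide removes guide quality as a difference. Your nontargeting controls should also account for much of each lipid's own effect on activity.

The harder step is getting from brightness to knockout. Median fluorescence reflects protein made per cell, whereas knockout is a permanent event that saturates once both alleles are disrupted. If Q reaches as many neurons and supplies enough Cas9, both groups could end up equally edited despite the fourfold difference.

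Could you at least rely on P being higher? Editing requires a much longer mRNA and a short guide to be packaged and released, with the guide surviving until Cas9 is made. A cationic cholesterol derivative can change RNA binding and release, so it might hinder GFP expression while helping to retain or protect the guide. Chemical modification makes guide degradation less worrying, but does not equalise delivery. Reversal is only a risk, but nothing you have measured excludes it, and nontargeting controls would not reveal it.

Nor would activity necessarily scale with editing. Synaptotagmin-1 is known to support fast synchronous release, and a recurrent network may tolerate its loss in many cells before coordination fails. I am therefore confident that the GFP ratio gives you no defensible difference to assume. For P versus Q, it could be zero or have either sign.

I would make both groups with P, holding Cas9 mRNA, total guide and lipid constant, and diluting the targeting guide with nontargeting guide for the low group. First run a small titration, counting synaptotagmin-1-negative neurons at three weeks to choose two well-separated fractions, and recording those cultures for a rough estimate of variability. Then power the main experiment for the smallest change in synchrony you would consider biologically meaningful, with differentiation as the replicate, and let that calculation decide whether three is enough.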